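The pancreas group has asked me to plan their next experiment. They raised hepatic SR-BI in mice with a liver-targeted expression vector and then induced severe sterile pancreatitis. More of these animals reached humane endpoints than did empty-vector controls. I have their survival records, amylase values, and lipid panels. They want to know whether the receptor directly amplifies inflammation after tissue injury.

There is no infection here, but surviving severe pancreatitis still demands a stress response. Mouse adrenals stock cholesterol from HDL, so a vector confined to the liver could leave them short. The evidence I know is limited and concerns septic transgenics, which means I must test whether it carries over.

The lipid panels will not tell me what the glands contain. I will take about five mice per group at rest and during illness, stain adrenal cryosections with Oil Red O, and express droplet area as a percentage of cortex. I will also compare corticosterone between sick groups, with about eight mice each, since a rise alone proves little.

Most importantly, both vector groups need a steroid arm and a vehicle arm. I will pilot methylprednisolone with fludrocortisone, because sepsis doses may not suit pancreatitis. Each group gets judged against its own vehicle arm, or harm to controls could pass for rescue.

Steroids might simply calm the pancreatitis, so I will infer an adrenal contribution only if improved survival coincides with depleted stores and deficient corticosterone.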